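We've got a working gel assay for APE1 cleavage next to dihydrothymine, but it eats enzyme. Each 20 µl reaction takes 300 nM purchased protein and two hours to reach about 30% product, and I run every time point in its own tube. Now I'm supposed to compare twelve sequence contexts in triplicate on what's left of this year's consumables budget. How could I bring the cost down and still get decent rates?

Check your buffer first. The 5 to 10 mM magnesium in standard abasic-site buffer suppresses APE1 incision beside damaged bases, so if that's what you use, switching may save a lot of enzyme. I'd spend a day on one substrate:

- Compare your buffer with pH 6.8, 0.1 to 0.5 mM magnesium and 25 to 50 mM KCl. Allow for EDTA in your stocks, which can bind that little magnesium.
- Try 10, 30, 100 and 300 nM enzyme in the best buffer, with 0.1 mg/ml BSA and about 5 nM substrate. Choose the lowest giving measurable rates. If the rate plateaus, extra enzyme is wasted, so incubate longer for more product.
- Shorten the course if the bands allow, since initial slopes up to 15% product are enough for comparing contexts.

Then run one small reaction per time course and sample from it. Take six 1 µl samples from a 10 µl reaction, each into 9 µl of formamide/EDTA. Compared with six 20 µl tubes, that uses twelvefold less enzyme, and even at 300 nM all 36 courses need only about 110 pmol, or 4 µg. Check that your scanner can see that loading, and use a heated lid to limit evaporation.

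Use one buffer, enzyme lot and concentration throughout, run replicates on separate days with a common reference substrate, and report apparent rates under those conditions.

If oligos become the main expense, design the contexts to share one length and label, and order the smallest scale. If enzyme still limits you, His-tagged APE1 expresses well in E. coli, and one litre usually gives milligrams.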